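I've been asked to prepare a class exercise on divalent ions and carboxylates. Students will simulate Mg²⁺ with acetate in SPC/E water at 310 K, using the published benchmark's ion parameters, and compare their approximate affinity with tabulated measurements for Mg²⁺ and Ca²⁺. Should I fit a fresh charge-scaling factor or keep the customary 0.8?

Two ions and an inherited default make me pause, since a default penalises any candidate whose needs lie far from it. Glial progenitors, for instance, make few dopamine neurons in the standard medium shared with fibroblasts, though they do well in another.

Simulated calcium would suffer that way. At 0.8 it underbinds acetate, giving magnesium an artificial edge of about 3 kJ/mol, and it needs its own calibration, near 0.85. But our calcium number is a measurement. The only simulation is magnesium acetate, with the very parameters, water and temperature for which 0.8 agrees acceptably with experiment.

Refitting would gain nothing. I'll keep 0.8 on ion and acetate and write up the exercise as usual.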